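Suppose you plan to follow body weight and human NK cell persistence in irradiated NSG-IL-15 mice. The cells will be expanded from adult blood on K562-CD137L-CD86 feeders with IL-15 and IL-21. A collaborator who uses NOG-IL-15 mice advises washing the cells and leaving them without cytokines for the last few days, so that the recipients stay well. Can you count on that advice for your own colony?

Resting works in NOG-IL-15 mice, but NSG-IL-15 mice have much lower IL-15 levels, so run a small pilot before relying on it.

In NOG-IL-15 recipients, these cells cause weight loss 24–48 hours after transfer if they are kept in cytokines until harvest. The loss usually passes, but irradiation worsens it, and with some donors it is drastic. Resting prevents it and leaves human IFN-γ undetectable in plasma, although protection has not been established for every donor. Rested cells persist at least as well at about three weeks, and they still act against Daudi lymphoma when given with anti-CD20.

Set up the pilot as follows.

1. Expand cells from your intended donor for about fourteen days in total, dividing the culture 2–4 days before harvest.
2. Wash one half and move it to cytokine-free medium. Keep the other half in IL-15 and IL-21.
3. Irradiate three small groups identically, at a dose approved for your strain.
4. Wash both preparations equally at harvest, so that a difference in the final wash cannot be mistaken for an effect of resting.
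5. Weigh the mice. Inject one group intravenously with ten million rested cells each, another with ten million unrested cells each, and the third with vehicle. The vehicle group shows what irradiation and handling do alone.
6. Weigh daily for at least three days, applying your approved humane endpoints.
7. Count human NK cells in blood and spleen at about three weeks.

If all three groups lose similar weight, review irradiation and handling. If both cell groups lose weight and the vehicle group does not, try a longer rest or another donor first. If no group loses weight, treat resting as optional for this donor. If only the unrested group loses weight and the rested cells persist, adopt resting for the main experiment.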